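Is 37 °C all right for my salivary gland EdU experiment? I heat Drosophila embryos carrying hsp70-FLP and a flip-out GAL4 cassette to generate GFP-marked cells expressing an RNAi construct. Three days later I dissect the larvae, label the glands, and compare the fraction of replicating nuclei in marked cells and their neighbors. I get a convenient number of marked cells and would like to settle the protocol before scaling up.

Yes, carry on. The case for dropping to 35 °C arises when hsp70-CycE is used to launch a synchronous S phase some 70–90 minutes after heating. There, 37 °C spreads out the starting times, probably through uneven recovery of transcription. You dissect three days later, long after that temporary block has cleared, and your pulse only triggers a permanent recombination event. It does not set the timing of the S phases you score. Keep the shock that gives useful mosaics, match larval stages, and compare marked with unmarked nuclei within each gland.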